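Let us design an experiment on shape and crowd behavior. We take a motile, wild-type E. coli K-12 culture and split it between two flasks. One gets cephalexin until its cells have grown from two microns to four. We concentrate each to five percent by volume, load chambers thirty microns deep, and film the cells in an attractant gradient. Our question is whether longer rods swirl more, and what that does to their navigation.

The detail to catch is cephalexin in a strain with an intact flu gene. That gene encodes Antigen 43, which binds cells to one another, and this treatment can sharply increase the resulting clumping. We may have changed two properties at once. Watching a lone cell swim beautifully tells us nothing about what happens when it hits a neighbor.

So we first look at both crowded suspensions, for as long as our longest movie. If Antigen 43 is gluing cells together, both flasks must start from a flu deletion. We ask two things of that mutant. Untreated, does it swirl and climb gradients like its parent? Elongated, does it swim normally and stay apart?

Only then do we compare flow spectra at equal volume fractions, along with drift divided by motile fraction and speed squared, scaled to each length's dilute value.

You probably expect longer rods to swirl more. Yet dispersed ones can swirl less and keep more of their chemotaxis, with the gap closing in very thin chambers. Do not assume the same for long filaments or surface swarms.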